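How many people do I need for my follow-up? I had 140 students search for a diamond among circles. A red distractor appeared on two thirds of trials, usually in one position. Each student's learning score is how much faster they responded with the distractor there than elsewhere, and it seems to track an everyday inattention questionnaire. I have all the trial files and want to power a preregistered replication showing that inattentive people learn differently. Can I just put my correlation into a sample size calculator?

**Best answer:** First establish what that correlation measures. Someone whom the red item barely slows has little time to save by learning, while someone badly distracted has plenty. Your score therefore partly measures capture, and you could successfully replicate an association that says nothing specific about learning. The trials without a distractor let you test this.

1. From mean correct response times, calculate suppression, S = rare location − frequent location, and capture, C = rare location − distractor absent. Call the questionnaire score Y.

2. Estimate the reliability of all three. Average over thousands of random splits, dividing trials within each condition and items for Y, and correct with 2r/(1+r).

3. Plot odd-trial against even-trial scores. Flag bivariate outliers using minimum covariance determinant distances and a cutoff chosen beforehand, such as squared distance above 13.8. Report reliability with and without them, since they may be genuine. A few extreme students can supply most of the apparent reliability.

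4. Recompute S and C from separate halves of the rare-location trials. Otherwise, shared noise inflates their correlation.

5. Report the raw correlation and this partial correlation, both with intervals:

   r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

   Noisy capture scores leave some confounding. Preferably, fit all three conditions and Y in a hierarchical model with correlated participant effects, and apply the formula to each posterior draw.

6. Repeat both correlations without the flagged students.

If the association survives adjustment and outlier removal, power for a cautious value of the partial correlation. If adjustment removes it, your data cannot distinguish learning from distractibility.

Also compare your target with the ceiling on expected correlations, √(reliability of S × reliability of Y). With reliability near zero, a null replication would tell you nothing. Extra sessions might help, but that is unproven for suppression, so pilot them first.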